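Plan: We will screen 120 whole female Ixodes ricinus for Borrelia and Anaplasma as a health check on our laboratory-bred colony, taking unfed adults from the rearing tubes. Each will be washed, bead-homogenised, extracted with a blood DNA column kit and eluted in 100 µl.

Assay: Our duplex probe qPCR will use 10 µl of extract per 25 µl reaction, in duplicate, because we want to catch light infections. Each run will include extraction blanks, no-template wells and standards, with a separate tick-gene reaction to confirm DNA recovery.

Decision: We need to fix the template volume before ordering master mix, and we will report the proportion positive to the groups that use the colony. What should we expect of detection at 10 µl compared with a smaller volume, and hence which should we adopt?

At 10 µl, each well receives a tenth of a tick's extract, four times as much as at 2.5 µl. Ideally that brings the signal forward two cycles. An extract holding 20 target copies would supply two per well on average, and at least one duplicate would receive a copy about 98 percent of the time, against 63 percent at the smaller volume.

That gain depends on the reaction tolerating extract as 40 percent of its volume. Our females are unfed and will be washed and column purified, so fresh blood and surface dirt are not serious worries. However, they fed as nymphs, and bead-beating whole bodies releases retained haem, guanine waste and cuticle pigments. Is there enough of that material to matter? An unfed female weighs only a couple of milligrams, and her last meal was largely digested before the moult. That is a light load for a column designed to remove haem from whole blood, so little should reach the eluate.

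Inhibition would be a real concern if these adults had been pulled off animals, because they would already have begun feeding and could carry host material. Labs report mixed results with such ticks, so anyone testing them should check their own extracts with a spike. Ours come straight from the rearing tubes and have never attached as adults, which leaves no good reason to give up three quarters of the template.

We should expect 10 µl to detect light infections better than a smaller volume, with little difference for heavy ones. We will adopt 10 µl in duplicate, keep the planned controls and order the master mix now.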